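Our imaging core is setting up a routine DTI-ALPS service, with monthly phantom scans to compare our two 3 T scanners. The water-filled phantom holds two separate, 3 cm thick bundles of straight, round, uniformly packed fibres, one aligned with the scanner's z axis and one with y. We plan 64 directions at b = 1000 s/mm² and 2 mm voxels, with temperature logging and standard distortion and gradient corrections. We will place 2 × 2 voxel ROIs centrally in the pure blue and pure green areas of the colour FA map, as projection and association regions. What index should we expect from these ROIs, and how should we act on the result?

We start with the definition. The index is the mean of Dxx in the projection and association regions, divided by the mean of Dyy in the projection region and Dzz in the association region. Our blue bundle runs along z and our green bundle along y, so all four terms are perpendicular to the local fibres. Round, uniformly packed fibres have no preferred transverse direction, so each bundle contributes equally to numerator and denominator. We get 1, even if the bundles differ in packing density.

Now we ask what could move it. An ROI 4 mm wide in a 30 mm bundle has about 13 mm of clearance on either side, and the bundles are separate, so partial volume and crossing fibres drop out. A 5° tilt mixes in less than 1% of the difference between axial and radial diffusivity, which shifts the index by around a percent or less at moderate anisotropy. Temperature changes water diffusivity by about 2% per degree, but it affects both sides of the ratio together.

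For noise, we can assume an unweighted SNR of 30 and a radial diffusivity near 0.001 mm²/s. The transverse signal then has an SNR of about 11, well clear of the noise floor, and 64 directions over eight voxels give roughly 1 to 2% scatter in the index. Because we use fixed tensor components, we avoid the upward bias that comes from sorting eigenvalues. A 1% gradient error on x relative to the other axes would shift the index by about 2%, but that is just the kind of scanner difference we want the phantom to reveal.

We should therefore expect 1.0 within a few percent on both scanners. The higher values typical of healthy brain reflect transverse asymmetry that this phantom lacks, so unity is a pass. We can go ahead as planned, treating the monthly repeats as our baseline and investigating gradient calibration only if a scanner persistently departs from 1, or from its partner, by more than that scatter.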